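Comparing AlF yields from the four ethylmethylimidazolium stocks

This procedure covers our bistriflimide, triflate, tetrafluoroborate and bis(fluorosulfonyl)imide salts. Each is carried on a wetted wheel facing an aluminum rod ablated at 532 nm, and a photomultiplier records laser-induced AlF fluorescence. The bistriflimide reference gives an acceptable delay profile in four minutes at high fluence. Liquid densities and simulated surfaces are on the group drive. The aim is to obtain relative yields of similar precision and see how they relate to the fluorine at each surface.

1. Set each expected signal ratio r from measurements on that anion. This choice matters most. Use 0.07–0.10 for triflate and 0.9–1.3 for tetrafluoroborate. Scaling by simulated exposure would overestimate triflate roughly tenfold, although it shares CF₃ groups with the reference, and underestimate tetrafluoroborate severalfold.

2. Run a pilot on bis(fluorosulfonyl)imide, for which we have no ratio. Allow for a signal more than tenfold below the exposure prediction, because resemblance between anions does not guarantee similar chemistry.

3. Budget 4/r minutes if signal shot noise dominates, or 4/r² if background does, to match the reference precision. At r = 0.07, that is about one hour or fourteen hours.

4. Start weak producers near 42 J/cm². Expect strong signals to be roughly three times those at 11 J/cm², where triflate may be too faint to quantify.

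5. Alternate sample and reference at identical fluence to limit the effect of drift. Integrate over ablation–probe delay, stopping before wall-scattered AlF returns and inflates the total.

6. Repeat any unexpectedly weak result with independently sourced liquid verified by proton and fluorine NMR, since a faulty stock can imitate low reactivity.

7. Where the signal permits, measure at both fluences and compare the yield ratios with two limits. One is the ratio of bulk fluorine number densities. The other is the ratio of fluorine's share of solvent-accessible area, counting only atoms first struck by a 0.18 nm radius probe dropped along the beam direction. Expect bistriflimide and tetrafluoroborate to lie generally nearer the bulk limit. Movement toward the surface limit at lower fluence suggests shallower sampling, while a yield far below both points to chemistry.

8. Log your ratios for the next user. The starting values rest on few salts and one apparatus, with the reactive plume species unidentified. Do not apply them to other projectiles or fluorinated cations.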